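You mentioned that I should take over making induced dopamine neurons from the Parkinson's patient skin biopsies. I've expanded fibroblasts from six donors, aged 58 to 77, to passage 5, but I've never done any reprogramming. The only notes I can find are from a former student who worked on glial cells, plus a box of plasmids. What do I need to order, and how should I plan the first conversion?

Start with a pilot on one or two donors, using a fibroblast protocol. Glial recipes may omit the small molecules, which adult fibroblasts need for good neuronal yield. I would follow the Drouin-Ouellet (2022) protocol, using Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2, Nurr1 and REST knockdown, which is particularly important in aged cells.

First, test for mycoplasma, freeze several vials per donor and confirm lentiviral approval. Sequence the plasmids before ordering missing ones, and check whether they need rtTA and doxycycline.

You will need titred lentivirus, NDiff227, DMEM/F12, Neurobasal, N2, polyornithine, fibronectin, laminin, and antibodies against TAU, TH and FOXA2. Order CHIR99021, SB431542, LDN193189, Noggin and valproate, plus GDNF, NT3, LM-22A4 and dibutyryl cAMP, taking concentrations from the protocol. Source age-matched control fibroblasts now too.

Plate about 25,000 cells per square centimetre on coated wells and transduce the next day, starting near an MOI of 5 per vector. Include GFP-only and untransduced wells. Switch to conversion medium three days later. Alongside the standard NDiff227 recipe, try 1:1 DMEM/F12:Neurobasal with N2 and all the same additives except valproate. This can give more TH-positive cells, though that needs checking in your donors. Half-change the medium every two to three days, and withdraw the small molecules after about two weeks. Feed gently, because the neurons detach easily.

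Stain around day 25 to 30, expecting only a minority of cells to be TH-positive, and don't assume these release dopamine. If many die, lower the viral dose. Once it works, run patients and controls together at matched passage with one virus batch.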